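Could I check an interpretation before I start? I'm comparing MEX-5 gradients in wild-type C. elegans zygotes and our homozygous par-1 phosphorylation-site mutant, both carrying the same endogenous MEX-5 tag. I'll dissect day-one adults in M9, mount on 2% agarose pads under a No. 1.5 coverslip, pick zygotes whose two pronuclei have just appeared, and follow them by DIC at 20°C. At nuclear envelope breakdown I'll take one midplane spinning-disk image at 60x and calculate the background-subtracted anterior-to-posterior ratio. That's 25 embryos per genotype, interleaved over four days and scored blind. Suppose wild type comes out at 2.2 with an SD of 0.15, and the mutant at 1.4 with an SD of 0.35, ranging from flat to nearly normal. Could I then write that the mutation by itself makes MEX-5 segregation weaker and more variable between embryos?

A difference of 0.8 with those SDs and 25 embryos each is far beyond sampling noise, and interleaving and blinding deal with day and scorer effects. Could timing create the spread? Imaging very early would catch an unfinished gradient, and very late would run into division, but nuclear envelope breakdown is a sharp landmark with the gradient well developed. Measurement noise is also unconvincing, since it should not more than double as the ratio falls. The shared tag gives a healthy wild-type gradient, so I need only name it as the background.

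What about the mount? With no pressure, embryos can drift or tilt, blurring the measurement. With more, they lie still and flat, but their shape, cortical tension and flows change. An agarose pad under a coverslip typically does flatten a zygote appreciably. Wild type tolerates this, as the tight 2.2 would show, because polarity has overlapping mechanisms to stabilize it. But I am altering regulation of PAR-1, the kinase that drives the MEX-5 gradient, and may be removing some of that tolerance. My embryos would also be squeezed from pronuclear appearance onward, throughout polarization.

Identical mounting therefore doesn't settle the matter. A range from flat to nearly normal could be intrinsic partial penetrance, but it could also arise if the mutant is sensitive to compression that varies with embryo size and pad. I have no evidence that this happens, yet my design cannot separate the two, and both "by itself" and "more variable" depend on the distinction.

So I would not write that sentence from these data alone. I could confidently report weaker, more variable segregation in mutant embryos mounted on agarose pads, while remaining unsure whether pressure contributes. Since I haven't started, I'll interleave uncompressed embryos of both genotypes, using spacers thicker than the typical 30 µm egg, and make the stronger claim only if the lower mean and wider spread persist there.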